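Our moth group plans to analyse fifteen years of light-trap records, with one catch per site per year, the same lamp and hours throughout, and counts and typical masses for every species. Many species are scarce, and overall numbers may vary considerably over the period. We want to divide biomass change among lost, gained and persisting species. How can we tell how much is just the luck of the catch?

Best answer: You need to reconstruct repeatability from measurements that were never repeated. The temptation is to borrow across occasions, but then real differences between occasions become part of your error estimate. If you pooled years and reshuffled moths at their annual totals, an across-the-board decline would be reproduced in full. Subtracting it would leave you announcing that nothing had happened.

Let each catch supply its own control. Expand the counts into a list of N individuals, draw a Poisson number with mean N/2, and put that many randomly chosen moths in A and the others in B. Neither may be empty. Partition A against B, then the reverse. These apparent losses and gains arise with no time elapsed, so they form your zero-year point.

Next, compare A with A and B with B between years, and see how each component moves away from that point as the gap lengthens. Halves cannot capture weather-driven changes in flight, and I wouldn't assume they match real replicates for moths. Check them against some paired traps run on the same night.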